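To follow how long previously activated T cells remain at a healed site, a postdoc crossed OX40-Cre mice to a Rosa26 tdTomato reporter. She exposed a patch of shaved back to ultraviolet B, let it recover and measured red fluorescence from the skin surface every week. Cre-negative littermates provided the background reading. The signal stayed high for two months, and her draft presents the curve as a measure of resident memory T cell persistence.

Repeat the measurement in Cre-negative hosts that have received the reporter animals' marrow or purified T cells. In intact mice, OX40-Cre extensively labels healthy epidermis and hair follicles, so lasting surface fluorescence may come largely from keratinocytes. Cre-negative littermates have no label in either compartment and cannot correct for this.

For chimeras, she should irradiate congenically marked hosts, inject Cre-positive reporter marrow, allow eight to twelve weeks and confirm engraftment before the ultraviolet exposure. Purified T cells are the better choice if other marrow-derived cells must be excluded. With lymphopenic recipients, she should give large numbers, since lymphopenia-driven activation could itself switch on the label.

She can see the problem now by sectioning unexposed skin from a Cre-positive mouse and viewing tdTomato with keratin and CD3 stains. A negative OX40 stain would prove nothing, because recombined skin can lack detectable OX40. The labelled fraction of epidermis has not been quantified, so there is no standard value to subtract. Any floxed gene she later adds should likewise be presumed deleted in keratinocytes.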